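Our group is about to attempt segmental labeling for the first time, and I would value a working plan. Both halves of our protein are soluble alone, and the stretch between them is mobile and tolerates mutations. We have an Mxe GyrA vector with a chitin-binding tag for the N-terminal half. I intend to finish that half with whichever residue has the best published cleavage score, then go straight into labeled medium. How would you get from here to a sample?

I would finish that half with glycine, even though it scores badly. The favorites, Lys, Arg and Gln, often let water cut the fusion while the bacteria are still growing. At 25–37 °C, almost half your labeled fragment could be useless before you harvest. With glycine, expect to keep roughly nine-tenths intact. What you finally obtain is the amount expressed multiplied by the fractions that survive, thiolyze and ligate, so a cleavage score alone cannot pick the winner.

Not every lab finds this, and the advice covers only Mxe GyrA in flexible linkers. Check it by doing everything below without label first.

1. Use a glycine already in the linker, or mutate one in. Build a fallback junction alongside it.
2. Induce at 25 °C for around six hours, and run a gel with no thiol in the sample buffer. Divide each band's signal by that protein's mass. Free intein over the sum of free intein and fusion gives your loss.
3. If much is gone, shift the boundary or drop to 18 °C. Cooling costs expression, so choose whichever gives more intact fusion per liter.
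4. Keep thiols out while binding to chitin. Then add 200 mM MESNA in strong HEPES buffer, pH 7.4, and wait at least 12 hours at room temperature. Look for fusion left on the beads and for the thioester's +124 Da shift.
5. Examine the other half too. An Ssp DnaB fusion may lose none or all of its tag in the cell, so consider a protease for exposing the cysteine.
6. Mix the halves as close to 1 mM as they tolerate, saving unreacted material for another round. If your protein is a homodimer, square the efficiency to estimate complete dimers.
7. Confirm that the joined protein still works, and only then buy isotope.

Should ligation remain poor, your soluble halves are candidates for split-intein trans-splicing in vitro, at the price of several more linker changes.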